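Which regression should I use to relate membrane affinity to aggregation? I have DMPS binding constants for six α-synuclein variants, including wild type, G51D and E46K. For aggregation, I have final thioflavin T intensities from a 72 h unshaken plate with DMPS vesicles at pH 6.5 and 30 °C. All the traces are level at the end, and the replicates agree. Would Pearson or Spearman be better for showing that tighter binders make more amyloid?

Neither will help until you replace the 72 h intensities. On DMPS, G51D and E46K can idle at baseline or on temporary plateaus for 200–300 h and then outshine wild type 50-fold or more. Your correlation could change sign with the day you stop.

Repeat the plate, sealed with foil and containing 0.01% sodium azide. Schedule 600 h, with the gain fixed so that wild type levels off below 1% of full scale. Collect at least 400 h, and continue unless every variant has both risen and settled. Label any unfinished wells as still rising or not detected.

Structure can shift under a level trace, so take circular dichroism spectra at the start, then spectra and electron micrographs from spare wells at 200, 400 and 600 h. Check late rises with a fresh protein preparation, particularly as this schedule rests on one laboratory's experience.

Then compare affinity with each transition's midpoint and with ranks at several common times. To claim "more amyloid", measure the protein left in solution and confirm fibrils, since brightness is not yield.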